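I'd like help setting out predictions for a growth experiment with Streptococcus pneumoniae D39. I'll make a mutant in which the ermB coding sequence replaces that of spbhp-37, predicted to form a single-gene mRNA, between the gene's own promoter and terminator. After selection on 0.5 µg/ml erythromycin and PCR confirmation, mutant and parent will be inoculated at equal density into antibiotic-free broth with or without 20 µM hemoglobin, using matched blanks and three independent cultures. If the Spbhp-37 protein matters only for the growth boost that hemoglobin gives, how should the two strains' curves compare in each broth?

The comparison depends first on whether the replacement changes anything besides Spbhp-37. With a single-gene transcript and the native terminator retained, effects on neighbouring genes are unlikely, and antibiotic-free broth removes erythromycin stress. ErmB will still methylate ribosomes, which can carry a fitness cost, but I would expect this to be small beside a clear hemoglobin boost. The broth without hemoglobin will reveal any appreciable baseline cost.

The hemoglobin itself may not stay as you added it. Pneumococci release hydrogen peroxide, which can oxidise it and change its absorbance, whereas a sterile blank will not follow that change. At 20 µM, I roughly estimate a shift of several hundredths to two tenths of an absorbance unit at 600 nm over a 1 cm path, depending on its starting state and whether the concentration refers to heme or tetramer. That could mimic a small residual boost, but both strains make peroxide, so it is unlikely to create or hide a large difference between them. Reading a spun supernatant or making viable counts would settle a marginal case.

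Hemoglobin could also supply iron through other uptake systems or help by consuming peroxide. Your hypothesis says that Spbhp-37 matters only for the boost, which still allows part of the boost to occur without it.

Without hemoglobin, the mutant and parent curves should therefore essentially overlap. With hemoglobin, the parent should grow faster, reach a higher density, or both, while the mutant should fall below it. If the boost depends entirely on Spbhp-37, the mutant will track the two unsupplemented curves, and if other routes contribute, it will lie in between. Compare each strain's gain from hemoglobin before autolysis begins. A clear mutant defect in unsupplemented broth would count against the hypothesis, provided that restoring the gene corrects it.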